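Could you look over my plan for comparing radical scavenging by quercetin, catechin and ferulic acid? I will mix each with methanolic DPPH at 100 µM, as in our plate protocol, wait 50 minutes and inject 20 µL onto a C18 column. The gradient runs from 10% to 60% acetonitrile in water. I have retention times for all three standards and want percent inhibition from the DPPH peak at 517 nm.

Raise the DPPH concentration first. A water-rich gradient converts the radical to its reduced form, DPPH-H, during the run and can erase its peak even at 1 mM. At 100 µM, your control may show nothing.

1. Inject DPPH alone at 0.5, 1, 1.5, 2, 2.5 and 3 mM with your exact gradient and injection volume. Keep acid out of the eluent, since it can spoil the separation.
2. Divide the radical area at 517 nm by the area of the earlier DPPH-H peak at 330 nm, and plot this against concentration.
3. Work above the point where the ratio levels off, after ruling out detector saturation. Try 2.5 mM, but trust your own plot, because that figure rests on one column.
4. For 2.5 mM, mix five volumes of 3 mM DPPH with one of 3 mM standard. Dilute strong scavengers further.
5. Calculate inhibition as 100 × (control area − sample area)/control area. For absolute values, first convert areas to concentrations within your calibrated range.

Include flavone as an inactive check. Mixing should change neither its peak nor the radical's.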